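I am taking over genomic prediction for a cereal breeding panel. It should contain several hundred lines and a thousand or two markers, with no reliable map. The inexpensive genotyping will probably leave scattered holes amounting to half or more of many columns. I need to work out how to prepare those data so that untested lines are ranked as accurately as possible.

My instinct is to discard the patchy columns, but shrinking to a couple of hundred markers nearly always predicts worse unless they already saturate the genome. I'll set the limit at about 70% missing.

Means would do if no marker lacked more than about 20%. I am well past that, in the range where multivariate imputation offers its largest benefit and also earns its worst scores on masked calls. Choosing by those scores could make me throw away better trait predictions. They would be the right measure if I needed the genotypes themselves.

I therefore need a random forest run on genotypes alone. I'll seed the holes with means and visit the best-covered markers first. For each, 100 regression trees will learn its observed calls from the other columns, and their unrounded average will fill its holes. I'll track sum((new − old)²)/sum(new²) after every round, saving the matrix from just before its first rise, or the tenth if it never rises.

I'll reserve a few days of computing and predict from that matrix, even if recovery looks poor.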